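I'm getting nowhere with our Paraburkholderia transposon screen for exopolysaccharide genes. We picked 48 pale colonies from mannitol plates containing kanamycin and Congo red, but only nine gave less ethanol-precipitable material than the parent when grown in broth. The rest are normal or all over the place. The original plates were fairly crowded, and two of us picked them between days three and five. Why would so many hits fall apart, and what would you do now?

Most of your hits were probably pale because they were crowded or young. Congo red uptake depends on colony age and size, so two people picking over three days would collect many false positives. Some may also be envelope mutants that Congo red inhibits, leaving them pale despite normal polysaccharide. The dye also reports cellulose and other surface material better than many soluble polysaccharides, and production on agar can differ from that in broth, so some rejects may be real mutants. The erratic results could reflect mixed picks or a noisy precipitation assay. Nine of 48 is a respectable yield.

I would streak all 48 to single colonies, then spot 5 µL of density-matched cultures, well spaced, on mannitol agar with and without dye. Omit kanamycin so the parent can go on every plate. Photograph on days three and five, and score color, mucoidy and growth blind. Drop those that now match the parent, and set poor growers aside. Any that grow poorly only with dye are probably sensitive to it, so judge those by mucoidy and yield without dye.

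Retest the remainder and your nine in triplicate mannitol broths. Precipitate supernatants with three volumes of cold ethanol, include a medium blank, and normalize to biomass. Wash or dialyze the pellets, since mannitol and salts can inflate weights. For plate-only phenotypes, assay material scraped from dye-free agar.

Meanwhile, map the nine insertions by arbitrary PCR, looking especially for the bce cepacian clusters. If you need more hits, rescreen at about 100 colonies per plate for loss of mucoidy.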